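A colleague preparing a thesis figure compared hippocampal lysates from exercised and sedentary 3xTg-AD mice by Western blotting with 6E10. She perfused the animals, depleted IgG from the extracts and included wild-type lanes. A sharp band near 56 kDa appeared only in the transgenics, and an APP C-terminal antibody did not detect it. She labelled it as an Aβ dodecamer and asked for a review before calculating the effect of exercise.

Her approach is the customary one of ruling out IgG and APP fragments, then assigning a transgenic-only band to Aβ. It overlooks the human tau in these mice. Brain lysate containing mutant human tau and no human APP can give a 6E10 band around 55 kDa, too close to distinguish by size. If 6E10 were binding tau, the band would survive perfusion and IgG depletion, escape the C-terminal antibody and be absent from wild-type. It would pass every check she made while containing no Aβ.

The essential repair is a tau-only transgenic lane, and she should proceed in this order.

1. Obtain hippocampus from rTg4510 or JNPL3 mice, which share the P301L mutation of 3xTg-AD. Match age and extraction, and isoform and expression where possible. Run it on the same gel as her samples.
2. Include an APP transgenic without human tau, a background-matched wild-type and synthetic Aβ.
3. Probe a duplicate, including the tau-only lysate, with secondary alone to reveal residual heavy chain near 50 kDa.
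4. Probe another for total human tau. This shows whether the bands comigrate and whether the control has at least as much tau as her samples, without which a blank lane offers little reassurance.
5. Compare tau immunodepletion with mock depletion, and test whether Aβ40 or Aβ42 end-specific antibodies recover the band.

Any band in the tau-only lane cannot be human Aβ. If it depends on 6E10, is missing from wild-type and runs with tau, she should suspect cross-reaction and omit her matching band from Aβ measurements until it is identified. She should not subtract the control, because the lines express different amounts of tau.

Her label could still prove correct. The concern rests on limited evidence from a different tau line, and tau has not been confirmed as the source. For now, the figure should say "6E10-reactive band".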